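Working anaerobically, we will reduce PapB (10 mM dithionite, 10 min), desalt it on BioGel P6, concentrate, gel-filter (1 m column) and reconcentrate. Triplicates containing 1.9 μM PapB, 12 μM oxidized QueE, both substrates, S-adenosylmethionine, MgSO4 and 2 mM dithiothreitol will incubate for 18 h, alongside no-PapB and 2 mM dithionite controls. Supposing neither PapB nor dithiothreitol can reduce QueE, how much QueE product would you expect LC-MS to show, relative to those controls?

I start with what LC-MS sees, which is accumulated QueE product, regardless of where the activating electron came from. So could dithionite travelling with PapB switch QueE on? The no-PapB control would miss that, and because QueE regenerates S-adenosylmethionine, a little activated enzyme could turn over repeatedly during 18 hours.

I would worry about tens to hundreds of nanomolar dithionite in the assay. As rough estimates, desalting removes a hundredfold, a metre of gel filtration at least another thousandfold, and dilution into the assay tenfold or more. That takes 10 mM to 10 nM or less, against 12 μM QueE, before allowing for decomposition. Reconcentrating the protein does not concentrate a small solute that passes through the membrane, so meaningful carryover looks unlikely.

Could a trace of already reduced QueE, or substrate breakdown, give a peak? Possibly, but either would appear equally without PapB.

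I therefore expect essentially no QueE product with reduced PapB, indistinguishable from the no-PapB control, while the 2 mM dithionite control should show clear, much greater product formation.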